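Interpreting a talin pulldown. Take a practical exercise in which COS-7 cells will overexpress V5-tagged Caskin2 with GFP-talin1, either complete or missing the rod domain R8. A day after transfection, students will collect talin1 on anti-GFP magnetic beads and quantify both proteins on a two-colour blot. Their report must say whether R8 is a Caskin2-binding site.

In this system, the deletion raises Caskin2 recovery above the weak wild-type level. R8 nevertheless binds Caskin2 directly, so requiring a weaker band gives the wrong answer. Two other talin regions also recover Caskin2, but extra sites alone cannot explain an increase. Exposure of those sites by opening of talin's self-inhibited fold is one conjecture, and sticky, misfolded protein is another.

A sound design uses six samples. Pair GFP, complete talin1 and the deletion with both normal Caskin2 and Caskin2 lacking residues 1183–1202, which disables its talin-binding motif. Confirm similar Caskin2 inputs, then divide each recovered signal by captured bait.

A gain that disappears on division reflects bait amount. Recovery of the motif mutant points to stickiness or a second interface. Retained or increased motif-dependent binding leaves R8 a candidate and calls for fragment pulldowns covering R8, other candidate regions and a predicted non-binder.

Because binding in lysate can be indirect, finish with purified, unmutated R8 and both purified Caskin2 versions. Base the report's verdict on whether that domain shows motif-dependent binding.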